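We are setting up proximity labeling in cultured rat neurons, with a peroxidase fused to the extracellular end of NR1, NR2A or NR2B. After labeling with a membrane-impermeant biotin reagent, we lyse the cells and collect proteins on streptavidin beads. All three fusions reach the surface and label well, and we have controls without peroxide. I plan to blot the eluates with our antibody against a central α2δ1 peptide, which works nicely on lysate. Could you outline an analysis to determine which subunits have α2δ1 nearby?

Build the analysis around an α2 N-terminal antibody, confirm with one against δ1, and keep your central antibody as an extra. Although streptavidin does the capturing, an antibody still decides what you see. Each fusion may label a different pool of α2δ1, and an internal probe can detect one pool and the lysate while missing another. That could make a common neighbor appear unique to NR2A. The evidence is sparse and comes from immunoprecipitation, so let the comparison below show whether it affects your cultures.

1. Capture and wash without reducing agent, so that the disulfide-linked α2 and δ1 chains stay together whichever carries the biotin. Save some beads, then elute the remainder with reduction.
2. Share every eluate among three blots, one for each antibody. Include lysate and the no-peroxide sample, which serves as your background control.
3. Use gradient gels and 0.2 µm PVDF. Expect α2 at 140–150 kDa and a much smaller δ1, whose polypeptide is about 17 kDa. Keep uncropped images and note possible degraded α2 near 75 kDa.
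4. Score proximity wherever N-terminal and δ1 signals both exceed background across independent cultures, even with a blank central-antibody lane. Score it as undetected only when all three probes fail despite good labeling and capture. Be wary if an NR2 fusion is positive and NR1 is not.
5. Divide the central signal by the N-terminal signal for each fusion, avoiding saturation. If the ratios differ, load equal N-terminal signals and repeat to rule out simple insensitivity.
6. Denature the saved material, treat it with PNGase F or buffer alone, and probe with both α2 antibodies. Expect digested α2 near 100 kDa. Masking by glycans remains a conjecture unless the missing signal returns.

Describe the positives as nearby proteins, since labeling does not establish binding.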